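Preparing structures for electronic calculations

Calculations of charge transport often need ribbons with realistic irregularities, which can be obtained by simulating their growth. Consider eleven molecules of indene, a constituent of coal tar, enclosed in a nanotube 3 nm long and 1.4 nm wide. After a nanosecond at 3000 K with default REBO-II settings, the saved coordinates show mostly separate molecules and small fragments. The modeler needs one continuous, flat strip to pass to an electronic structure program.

Hydrogen plays two roles here: it obstructs fusion, and it protects the growing strip's edges. Driving it all off therefore tends to produce cages or tubes.

Weaken C–H bonds only moderately, to about 3.8 eV, by increasing β in their attraction, B·exp(−βr), from 1.4344 to 1.54 Å⁻¹. Let freed hydrogen reattach. Try every hundredth from 1.50 to 1.57, seeking a nearly planar, hexagon-rich product with about three bound hydrogens per ten carbons. Go higher if hydrogen-rich fragments survive and lower if bare edges curl. This tuning supplies structures but cannot establish real growth rates.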